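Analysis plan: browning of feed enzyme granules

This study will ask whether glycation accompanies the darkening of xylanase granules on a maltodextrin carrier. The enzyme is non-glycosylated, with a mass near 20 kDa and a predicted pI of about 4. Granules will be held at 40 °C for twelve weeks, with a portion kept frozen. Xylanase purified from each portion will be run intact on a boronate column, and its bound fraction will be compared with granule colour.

Loading will use 100 mM ammonium acetate, pH 8.6, without MgCl2, followed by elution with 400 mM sorbitol in that buffer. In at least one protein with these properties, the usual 250 mM buffer or added magnesium increases binding of unstressed material, likely inflating apparent glycation, whereas 100 mM loses little glycated protein. Frozen and heated portions will therefore be run in duplicate at both strengths. If 100 mM lowers frozen-control binding to a few percent and leaves heated material consistently well above it, we will use those estimates for the colour comparison.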